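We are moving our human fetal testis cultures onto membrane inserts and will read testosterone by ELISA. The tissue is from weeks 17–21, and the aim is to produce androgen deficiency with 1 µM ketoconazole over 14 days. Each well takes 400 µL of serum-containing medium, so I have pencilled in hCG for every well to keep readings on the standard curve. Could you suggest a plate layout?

Give each fetus three sets of wells: vehicle, 1 µM ketoconazole, and 1 IU/mL hCG alone, all with 0.1% DMSO. The common medium should contain no added gonadotropin. Adding hCG everywhere may raise your readings while erasing the difference you want, plausibly because stimulated cells make up for a partial block. That would happen inside the tissue, whatever the support or detector.

Testes of this age make enough testosterone unstimulated to reveal inhibition, so tackle dilution directly. Use the smallest workable volume, replace it every 48 hours, and pool all 14 days for each well. Extract and concentrate the pools if necessary, and verify a few by LC-MS/MS because precursors can cross-react in an ELISA.

Compute percentage suppression as 100 × (1 − treated/matched vehicle mean), pairing by fetus. Your assay needs to resolve a decrease of about one third.

Not every laboratory sees the same behaviour, so add ketoconazole-plus-hCG wells to the first plates and compare them with hCG alone. Confirm suppression on your inserts before trusting other endpoints.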